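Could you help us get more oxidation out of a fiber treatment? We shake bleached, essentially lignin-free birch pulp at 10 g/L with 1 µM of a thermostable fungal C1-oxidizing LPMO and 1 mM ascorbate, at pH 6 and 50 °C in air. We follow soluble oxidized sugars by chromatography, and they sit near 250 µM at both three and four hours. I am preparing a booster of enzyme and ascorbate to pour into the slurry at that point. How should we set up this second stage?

Keep the two booster ingredients separate until you have tried the enzyme on its own. An LPMO can become inactive far below its melting temperature while usable reductant and substrate remain. In that state, another 1 mM ascorbate can cost you product, probably because it generates excess hydrogen peroxide that damages the incoming enzyme. The evidence comes from a couple of bacterial enzymes on microcrystalline cellulose, so your fungal enzyme and pulp need their own check.

1. Estimate the reductant spent on cleavage. Each cut takes about one ascorbate, and your ratio of product to starting ascorbate is 250/1,000, or 0.25. A value near one would suggest exhaustion. Yours leaves room for a reserve without proving there is one, since side reactions consume ascorbate and many oxidized sites may stay on the fibers.

2. Take a new batch to four hours, confirm that it has leveled off, and divide the well-mixed slurry into five equal portions.

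3. Give the first 1 µM fresh copper-loaded LPMO, freed of excess copper, and nothing else. This is the essential portion. Give the second both 1 µM LPMO and 1 mM ascorbate, the third 1 mM ascorbate, and the fourth 10 g/L pulp with 1 mM ascorbate. Leave the fifth untouched.

4. Shake them under the same conditions for about 20 hours. Filter, treat the filtrates with an endoglucanase, and measure oxidized dimers and trimers.

5. Multiply each concentration by the volume after addition divided by the volume before it. Subtract the value for the untouched portion.

If the first portion gains product while the third and fourth do not, your treatment stopped because the enzyme failed. Use an enzyme-only booster unless the second portion clearly beats the first. Run the check again before adding a third stage, because the original reductant will not last indefinitely.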